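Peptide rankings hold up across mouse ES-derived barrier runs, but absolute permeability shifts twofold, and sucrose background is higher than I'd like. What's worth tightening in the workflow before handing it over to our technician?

I'd tackle sucrose leak and add reference controls first. A twofold shift with stable rankings is common for these models, so the assay needs only modest tightening.

1. Standardise the cells. Fix the passage range, seeding density, coating, assay day and time since feeding, and reserve reagent lots. These cells take about a week on inserts to tighten, so assaying early can add both leak and variation. Feed daily and set the assay day on your own TEER plateau, usually day 7 or 8.

2. Minimise handling damage, a common cause of leak. Use warm buffer containing calcium and magnesium, move inserts between prefilled wells, and allow 30 minutes to equilibrate. A TEER drop across the assay points to handling, while low starting values point to the culture. If the plateau is low on laminin-511, try collagen IV with fibronectin, which can give a tighter barrier.

3. Check the tracer if TEER stays good. Radiolabelled sucrose, particularly tritiated, can contain permeable impurities, so compare it with a fresh lot or Lucifer yellow.

4. Fix the transport conditions. Specify 37 °C, shaking speed, sampling times and volumes that keep liquid levels equal. Measure the actual donor concentration and recovery, aiming above 80%, and use low-binding plastics.

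5. Include coated cell-free inserts, sucrose, and high and low reference peptides in every run. Report both absolute permeability and the ratio to the high reference.

Set TEER and sucrose acceptance limits from your good runs and build them into a locked spreadsheet. Then do two runs side by side with your technician on the same cells, which will expose the steps you never thought to write down.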